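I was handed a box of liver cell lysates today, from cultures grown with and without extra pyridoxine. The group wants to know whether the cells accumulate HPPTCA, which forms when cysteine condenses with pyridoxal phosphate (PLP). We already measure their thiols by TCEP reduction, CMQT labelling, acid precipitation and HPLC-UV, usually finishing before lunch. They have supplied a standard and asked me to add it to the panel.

My habit is to regard the acid as a stop solution, but for HPPTCA it is where labelling begins. Presumably it opens the ring and exposes the sulfur to the remaining CMQT. In plasma, the peak needs around five hours at room temperature and then lasts two days or more. If I finish before lunch, I could report almost no HPPTCA while perfectly good cysteine peaks reassure me.

I'll start from the plasma recipe. That means giving 50 µL of lysate 15 minutes with 50 µL of 0.2 M phosphate, pH 7.4, plus 5 µL of 0.25 M TCEP, then five minutes with 10 µL of 0.1 M CMQT. Once I add 10 µL of 3 M perchloric acid, the rack stays out for five hours. I'll mark it so nobody refrigerates it, and I mustn't neutralize or clean up the mixture.

Afterwards I'll pellet the protein for ten minutes at 12,000 × g and 4 °C. The vials can wait uncooled for the C18 run, which uses 0.1 M trichloroacetic acid, pH 1.7, and 11–40% acetonitrile across eight minutes. At 355 nm, I expect HPPTCA before the thiols.

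Can I assume lysate behaves like plasma? No, especially with timings from just one laboratory. My first job is therefore to follow a spiked preparation hourly, and once more tomorrow, and put all real injections where the response is flat. Any change in temperature, acidity or spare CMQT means doing that again.

For calibration I'll spike pooled lysate at 1–100 µM, give it the same wait and subtract the unspiked peak height. The stock stays dark at 4 °C and gets discarded after four hours. I'll work out percentage recovery as 100 × (spiked result − unspiked result) / added concentration.

Finally, I need evidence of identity. Neither cysteine, cystine nor PLP alone should produce this peak, and sodium hydroxide pretreatment of an ultrafiltrate should abolish it and increase cysteine.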